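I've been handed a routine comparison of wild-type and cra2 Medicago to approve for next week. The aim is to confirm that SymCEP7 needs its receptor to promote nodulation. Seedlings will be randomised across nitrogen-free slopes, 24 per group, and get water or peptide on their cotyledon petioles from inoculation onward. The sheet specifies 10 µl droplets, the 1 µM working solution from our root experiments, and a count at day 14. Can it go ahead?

The controls are sensible, but the working solution was optimised for one way into the plant and is being used for another. An optimum belongs to the whole delivery process, losses included. With fewer losses, I could land on quite a different part of the response curve.

In root experiments, most of the peptide gets no farther than the endodermis. From the petioles it probably reaches CRA2 in the shoot vasculature much more readily. At this concentration, I should expect the treated wild type to nodulate later and less than its water control, although the reason for that inhibition isn't known. I'd then have no promotion whose absence I could test in the mutant, and the comparison would miss its purpose.

I'll send the sheet back with 10 nM as the main treatment. Petiole doses from 10 pM to 10 nM promote nodulation, whereas 100 nM has no detectable effect and 1 µM reverses it, so a mere tenfold dilution wouldn't rescue us. I'll add a wild-type series in tenfold steps from 1 pM to 1 µM, an earlier count, and daily top-ups for five days. At 10 nM, the increase should appear in the wild type only.

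The start time can stay. Only root treatment needs the 48-hour lead, but I'll mark that the first droplet mustn't slip to the day after inoculation, which on present, limited evidence is too late.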